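A probe detects only sites that it can recognise and reach, so altered or covered targets seem absent. Mosquito guts full of malaria parasites can look empty when fixed with paraformaldehyde and stained with one surface antibody. Fixation probably changes the recognised site, and uninfected controls cannot expose the failure.

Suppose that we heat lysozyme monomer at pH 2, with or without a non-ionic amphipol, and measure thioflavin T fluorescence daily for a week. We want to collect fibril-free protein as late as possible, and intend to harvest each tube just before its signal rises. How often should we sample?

This schedule trusts a binding signal after an addition that might silence it.

| Mosquito gut | Lysozyme tube |
|---|---|
| Parasites | Fibrils |
| Antibody | Dye |
| Fixation | Possible polymer coating |
| Uninfected control | Polymer-only blank |

If the dye is obstructed, we will harvest too late, however often we sample. Unlike the fixative, the polymer is part of the experiment and cannot simply be omitted.

Lysozyme needs checking because monomeric Aβ42 in non-ionic amphipol can form abundant fibrils with little fluorescence, possibly through coating. Detergent-formed oligomers trapped in that polymer remain fibril-free, yet read much the same.

Run a pilot before fixing the schedule. When the control has formed fibrils, image both mixtures and polymer alone by negative-stain electron microscopy. If dim samples contain fibrils, image earlier time points and choose the harvest from those.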